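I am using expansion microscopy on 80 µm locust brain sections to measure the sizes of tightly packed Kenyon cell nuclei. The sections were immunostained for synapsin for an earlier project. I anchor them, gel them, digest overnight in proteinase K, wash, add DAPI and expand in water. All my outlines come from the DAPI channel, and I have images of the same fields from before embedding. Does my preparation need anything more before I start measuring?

Antibody label applied before gelation is partly lost during processing and then diluted by swelling, although the digested tissue can still bind fresh antibody. That is why people who need a dim synaptic channel repeat their primary and secondary incubations between digestion and expansion.

Your outlines, though, come from DAPI, which binds DNA and goes in after the protease. It never passes through gelation or digestion, and the old synapsin label plays no part in your measurement. Four more days of antibodies would do nothing for your nuclei, so carry on as planned.

Expand through six 15-minute changes of water and confirm that the DAPI is clear at all depths. Find ten well-separated nuclei that you can identify in both sets of images, and divide their mean expanded diameter by their mean original diameter. Do this for every gel, then divide its measured lengths by that factor and its volumes by the factor cubed. Finally, align a matched nucleus with a similarity transform and use a B-spline fit to look for uneven stretching.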